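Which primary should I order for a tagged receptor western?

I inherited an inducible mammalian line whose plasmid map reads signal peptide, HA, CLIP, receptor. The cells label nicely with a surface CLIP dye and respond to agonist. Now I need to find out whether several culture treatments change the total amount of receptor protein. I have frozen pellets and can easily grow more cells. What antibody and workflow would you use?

Most people would grab anti-HA, see a band appear on induction and start quantifying. With your tag order, though, that band can be just the immature minority. The mature, N-glycosylated receptor can remain invisible to anti-HA even after SDS treatment. A treatment that improves maturation could then look as though it lowers expression.

Order an anti-SNAP antiserum that cross-reacts with CLIP, and count both forms.

- Grow fresh controls to accompany your treatments. You need parental, uninduced and induced cells, plus cells exposed to about 6 µM tunicamycin from the start of induction until harvest.
- Make lysates in 1% Triton X-100, 0.5% deoxycholate and protease inhibitors, and spin out debris. Add reducing sample buffer, heat at 60–65 °C instead of boiling, and run a 4–12% Bis-Tris gel.
- Blot with the antiserum and look for bands the parental cells lack. Tunicamycin should remove the upper, mature band and leave a lower, non-N-glycosylated one. If you co-express anything SNAP-tagged, run each construct separately too, since the bands might overlap.
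- After background subtraction, report (mature + immature) / loading signal as your total. Use mature / (mature + immature) to tell whether a treatment alters processing.
- Cross-check the trend with your cell-impermeant dye, remembering that it reports surface receptor only. Near-saturating radioligand binding to membranes gives you the binding-competent pool. Bright surface labeling with only a lower band should make you doubt the antibody.

This is not known to affect every construct or HA clone, and the evidence is slim. If you prefer anti-HA, try both antibodies on the same lysates and insist on matching patterns. Don't count on PNGase F to fix a mismatch, because direct masking by sugars has not been demonstrated. There is no multiplier that recovers the missing signal either.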